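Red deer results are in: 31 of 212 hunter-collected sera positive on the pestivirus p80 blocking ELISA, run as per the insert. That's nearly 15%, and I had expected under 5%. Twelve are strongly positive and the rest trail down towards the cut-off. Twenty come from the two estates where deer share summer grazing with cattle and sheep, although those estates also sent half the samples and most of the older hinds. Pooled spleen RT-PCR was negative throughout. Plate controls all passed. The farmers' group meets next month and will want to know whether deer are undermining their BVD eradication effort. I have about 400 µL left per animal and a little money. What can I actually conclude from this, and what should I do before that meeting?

Some deer have probably met a pestivirus, but nothing here shows that they maintain BVDV or infect cattle. Spillover from livestock is my best bet.

The p80 ELISA cannot distinguish BVDV from border disease virus, and its livestock dilution and cut-off may not suit deer. Concentrated serum can block nonspecifically, which might explain your weak positives. Your twelve strong positives alone give 5.7%. The estate difference (about 19% versus 10%) is inconclusive and confounded by age. Negative PCR is reassuring, but even 0 of 212 allows up to about 1.4% infected.

Before the meeting, I would do the following:

1. Book comparative neutralisation tests now against BVDV-1 and border disease virus, adding BVDV-2 if locally relevant. Send all 31 positives and ten negatives, or, if money is short, the twelve strong, six weak and a few negatives. Ask whether 250 µL suffices, and mention any haemolysis, as poor sera can be cytotoxic.
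2. Take a fourfold titre difference as indicating the likely virus. If results are late, present 15% as unconfirmed ELISA reactivity.
3. Compare estates within age classes, and ask about their livestock's status. Positive yearlings suggest recent exposure.

If the weak positives don't confirm, run known negative and confirmed positive deer sera at doubling dilutions before your next survey. Choose the dilution that clears the negatives while keeping the most positives.

Tell the farmers: "Some deer appear to have met BVD or a related virus, but we found none carrying it. Persistently infected cattle remain the main risk, so keep testing and removing them."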